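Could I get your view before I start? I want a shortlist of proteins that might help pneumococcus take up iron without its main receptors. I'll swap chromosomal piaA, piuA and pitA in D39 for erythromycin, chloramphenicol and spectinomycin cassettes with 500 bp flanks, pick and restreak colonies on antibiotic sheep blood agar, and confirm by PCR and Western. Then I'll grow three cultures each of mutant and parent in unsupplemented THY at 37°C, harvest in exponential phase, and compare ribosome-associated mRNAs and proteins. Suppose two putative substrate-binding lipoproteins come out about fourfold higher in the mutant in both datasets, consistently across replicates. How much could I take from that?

Let me start with whether the cells you harvest will still be the triple mutant, since the THY has no antibiotics. That would matter for a plasmid or a single-crossover insertion, which can loop out. Yours are double-crossover replacements, though, so the original genes are gone, and after restreaking and confirmation there is no wild-type copy in the culture to restore them. The genotype will hold without selection, and leaving the drugs out also keeps the two strains in the same medium.

Next, would the mutant notice its loss in THY? The medium contains iron, but with three main receptors missing, the cells should take it up less well, and raising other uptake systems is a plausible response. Substrate-binding lipoproteins are just the class you'd hope to see, since they capture the cargo for ABC importers. Fourfold across three cultures, in both ribosome-associated mRNA and protein, is a convincing increase, and the agreement points to more being made. Expression doesn't identify their cargo, and they could be responding to the mutant's altered metabolism, but a shortlist doesn't need that settled.

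So you could conclude that both proteins are upregulated when the main receptors are absent, and that they are good candidates for alternative iron uptake. I'd go ahead, and put those two at the top of the list for deletion and iron-binding tests.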